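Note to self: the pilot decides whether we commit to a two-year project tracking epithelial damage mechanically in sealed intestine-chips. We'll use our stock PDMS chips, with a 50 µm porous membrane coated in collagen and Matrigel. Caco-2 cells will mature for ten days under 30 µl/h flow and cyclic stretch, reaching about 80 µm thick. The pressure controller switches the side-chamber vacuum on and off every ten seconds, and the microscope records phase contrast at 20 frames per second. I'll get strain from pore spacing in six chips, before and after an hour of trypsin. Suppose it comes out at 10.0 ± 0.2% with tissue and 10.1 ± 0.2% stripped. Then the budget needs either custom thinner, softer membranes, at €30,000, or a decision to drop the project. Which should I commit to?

The strains differ by only 1% of their value, less than the quoted scatter, so this measurement cannot usefully track partial damage. Could trypsin have left the tissue in place? An hour should be ample, and an 80 µm layer would be obvious in phase contrast. Could pore tracking be too crude? Pairing the chips may tighten the comparison, but the mean effect would remain tiny.

The natural explanation is that the device dominates the load. Assuming a typical PDMS modulus of 1 MPa, the membrane contributes about 50 N/m before allowing for pores, so small tissue forces could easily be hidden. That seems to favour softer membranes. However, the vacuum also has to deform the chamber walls, and if those largely set the displacement, a softer membrane would still stretch by about the same amount with or without cells. The pilot does not show that €30,000 would fix this.

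Does it justify dropping the project, then? A single strain value describes the plateau after each switch. Epithelium is viscoelastic, so it resists rapid stretching more strongly and then relaxes, whereas PDMS is comparatively elastic. The tissue could therefore slow the approach to the plateau while barely changing its height. Your protocol already tests this, since every switch applies a step and records 200 frames before the next one. Reducing those frames to one number discards the part where the tissue should resist most. The effect could still be too small, or be masked by the vacuum line's own lag, but averaging many cycles gives you a fair chance to find out at almost no cost.

I would commit to neither option yet, and extract the full strain time course from the same recordings, comparing loading and release in each chip before and after stripping. Put a cell-free coated chip through the same trypsin treatment, so that drift or a fluid change cannot pass for tissue mechanics. A reproducible tissue-dependent lag would justify testing graded damage on stock chips, while its absence would support dropping this design. I am confident that the plateau alone cannot decide the budget, but quite unsure whether the transient will be large enough.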